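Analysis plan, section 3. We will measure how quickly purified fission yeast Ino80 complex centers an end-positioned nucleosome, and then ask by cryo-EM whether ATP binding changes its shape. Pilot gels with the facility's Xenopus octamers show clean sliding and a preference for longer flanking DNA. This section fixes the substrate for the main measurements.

We will treat histone species as a variable. Budding yeast INO80 retains its flank preference on Xenopus nucleosomes, yet slides them forty to fifty times more slowly, and its nucleotide-driven rearrangement goes unseen. Because our enzyme may behave differently, we will compare single-turnover rates on fission yeast and Xenopus nucleosomes, holding DNA and conditions constant. Imaging with and without nucleotide will use fission yeast H2A, H2B and H3. Xenopus H4, acceptable for the budding yeast enzyme, will be allowed only after checking against a small, fully matched batch.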